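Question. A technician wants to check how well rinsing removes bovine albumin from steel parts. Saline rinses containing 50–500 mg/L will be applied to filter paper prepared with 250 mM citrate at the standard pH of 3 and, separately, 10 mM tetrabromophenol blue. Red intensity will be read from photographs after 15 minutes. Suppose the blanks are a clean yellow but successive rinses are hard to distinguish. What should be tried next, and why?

Model answer. The conditions secure a good-looking blank, whereas distinguishing samples requires a large change in signal per unit of protein. These are different criteria. For indicators dried on paper, the acidity that solution theory recommends can suppress the response, and the wetted zone need not sit at the nominal pH. The mechanism has not been established.

In this system, the standard pH is probably costing a factor of two to three in slope. Real differences between rinses would be compressed, and the technician might wrongly decide that further rinsing achieves nothing.

The next trial should use citrate at pH 4. Triplicate calibrations at pH 3, 4 and 5 should be run together, because slopes vary between sessions and the gain falls off again by pH 5. Selection should rest on slope, linear range and detection limit, with no condition excluded merely for a greener blank. Citrate should then be tried at 100 mM and lower, since unbuffered rinses need little and excess can blunt the response. A large reduction calls for another pH comparison.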